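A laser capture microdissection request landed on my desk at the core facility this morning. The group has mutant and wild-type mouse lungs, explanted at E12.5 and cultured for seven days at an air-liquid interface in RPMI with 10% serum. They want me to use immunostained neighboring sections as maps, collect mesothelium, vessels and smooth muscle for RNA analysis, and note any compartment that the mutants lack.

I must validate the guide stains on independent day-seven wild-type explants before I cut anything. My maps depend on markers keeping their embryonic patterns, and WT1, ALDH1A2 and KDR may not do so even in normal cultures. Following them blindly, I could collect the wrong cells or report a missing layer as a mutant phenotype.

I will put uncultured E14.5 lung through the same run to distinguish a staining problem from a culture effect. Since the evidence is slim, each antibody gets a fair test. I expect EMCN to guide the vessel cuts and ACTA2 or TAGLN the muscle cuts, with POSTN showing fibroblast matrix.

I will warn the group today that there may be no identifiable mesothelium on any face of the explant, even with both antibodies combined. Without validation, I will log it as not assessable in both genotypes and label no tube "mesothelium". If that RNA is their priority, they should bring uncultured lungs. Before collecting, I will check that my rules classify blinded wild-type slides as normal.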